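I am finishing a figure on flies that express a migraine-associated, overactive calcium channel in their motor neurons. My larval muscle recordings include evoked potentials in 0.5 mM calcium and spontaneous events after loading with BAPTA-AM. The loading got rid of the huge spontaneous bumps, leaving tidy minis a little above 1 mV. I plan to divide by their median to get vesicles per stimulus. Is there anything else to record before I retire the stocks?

Yes, record evoked responses in low calcium. Your minis may still contain several vesicles, because enlargement can survive BAPTA-AM, tetrodotoxin and calcium-free saline. Even their median would then undercount release. In fresh, untreated preparations, start near 0.14 mM calcium and adjust each genotype until roughly four in five stimuli release nothing, keeping stimulation well above threshold. Gather around 100 responses, and use the center of the first nonzero histogram peak as your divisor, keeping the usual summation correction. The multivesicular explanation rests on indirect evidence, so compare that peak with control minis. A match supports it.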